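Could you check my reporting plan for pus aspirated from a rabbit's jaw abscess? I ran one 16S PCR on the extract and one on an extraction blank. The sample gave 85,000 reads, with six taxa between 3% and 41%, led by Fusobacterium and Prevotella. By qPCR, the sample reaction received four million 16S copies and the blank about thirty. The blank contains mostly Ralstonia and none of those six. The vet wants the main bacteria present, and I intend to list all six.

Convert your smallest percentage into starting copies, because that settles the question. Three percent of four million is about 120,000 copies, while the entire blank holds about thirty. Even allowing generously for amplification bias, reagent DNA cannot account for any of the six. Your plan is sound.

Comparison with a single blank becomes unreliable when template is scarce. Contaminants present at around one molecule per reaction can then land in the specimen's tube, miss the control, and take a visible share of reads. In your reaction, such a molecule competes with four million others and would usually yield no reads at all. You need neither a contaminant-based cutoff nor replicate PCRs to support these calls.

Finish your usual read-quality and chimera checks, and remove tiny clusters as you normally would. Name each of the six at the taxonomic level your amplicon supports, give its read percentage, and note that it was undetected in the blank. Then send the report, explaining that read percentages only approximate the proportions of cells.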